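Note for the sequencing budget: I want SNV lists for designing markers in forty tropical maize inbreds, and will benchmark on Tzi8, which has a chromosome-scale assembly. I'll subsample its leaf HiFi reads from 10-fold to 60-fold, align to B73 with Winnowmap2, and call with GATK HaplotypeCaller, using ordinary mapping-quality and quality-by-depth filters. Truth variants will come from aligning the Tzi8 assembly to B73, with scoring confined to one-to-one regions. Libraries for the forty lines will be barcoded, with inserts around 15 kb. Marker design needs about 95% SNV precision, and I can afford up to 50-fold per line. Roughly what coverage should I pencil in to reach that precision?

Choosing coverage to meet a precision target assumes that false calls are mostly sampling errors that additional reads will outvote. HiFi reads are accurate and your lines are nearly homozygous, so those errors should already be uncommon at 10- to 15-fold. Beyond that, precision depends mainly on whether reads are aligned to the right place.

In maize, many may not be. A tropical inbred carries abundant transposon copies and duplicated segments that B73 lacks. Reads from those sequences can align to their closest B73 relative, where differences between copies look like SNVs. At low coverage, a stray read or two may go uncalled. At high coverage, the same differences recur and become confident calls, so precision can plateau or even fall as you sequence more.

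Your safeguards only partly prevent this. Inserts of 15 kb span many individual transposons, but not large nested insertions. Mapping quality can be high when B73 offers just one good match, and well-supported paralogous differences can pass quality-by-depth filters. Scoring in one-to-one regions makes the truth set more reliable, but does not stop reads from elsewhere in Tzi8 landing there.

Inbreeding offers a cheaper remedy. Where misplaced reads mix with correct ones, the false calls will usually look heterozygous and often show excess depth, whereas useful markers should be homozygous. Discarding real residual heterozygosity costs you little. Some false homozygous calls will remain, especially where a line lacks the B73 copy, so your benchmark precision will not extend to such regions.

The real risk is paying for 50-fold and still missing 95% with the current filters. I would pencil in about 15-fold, keeping only homozygous alternate calls without excess depth, and commit the money only once that filtered set reaches 95% in your Tzi8 subsamples. That coverage is my estimate of what genotyping needs, and if precision falls well short there, more reads are unlikely to rescue it.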